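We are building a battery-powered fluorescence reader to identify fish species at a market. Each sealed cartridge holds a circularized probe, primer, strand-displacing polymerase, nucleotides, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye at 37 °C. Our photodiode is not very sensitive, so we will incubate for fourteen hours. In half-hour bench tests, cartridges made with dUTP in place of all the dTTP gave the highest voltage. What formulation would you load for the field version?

Plan on about 1% dUTP and 99% dTTP, and confirm it in cartridges run for the entire fourteen hours. The order of brightness in this reaction changes as it proceeds. Full substitution creates dye sites quickly and stays in front for around 100 minutes, but formulations below roughly 2% generally end higher. Your half-hour tests stopped too soon to show that, and using a photodiode does not alter the chemistry.

Start by filling cartridges with 0, 5, 10, 20, 100 and 1,000 µM dUTP, adding dTTP to bring each to 1 mM. These correspond to 0, 0.5, 1, 2, 10 and 100%. Supply the other three nucleotides at 1 mM each, and keep probe, enzymes and dye identical.

Next, compare sites with available dye. Multiply the dUTP fraction by the amount of the combined pool consumed. If the whole pool is used, 1% makes about 10 µM of sites, and 5% already matches your 50 µM dye. Beyond that, additional uracil could not recruit more labels. Treat this as bookkeeping, since it does not locate the optimum.

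Then log voltage from loading until hour fourteen, using one gain setting that keeps every trace on scale. Subtract the trace from the cartridge without dUTP and select on the final voltage alone. This is the part you must not shorten, even if the low-dUTP cartridges look hopeless at first. Watch whether they continue upward as the others plateau.

Finally, try 1 and 2.5 µM dUTP if 5 µM does best, and rerun the top formulation and the adjacent ones in fresh cartridges.

Support for these numbers comes from a narrow range of conditions, so measure the improvement before designing the electronics around it. Repeat the series for each new species probe, and after altering an enzyme, the dye or the nucleotide concentration.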